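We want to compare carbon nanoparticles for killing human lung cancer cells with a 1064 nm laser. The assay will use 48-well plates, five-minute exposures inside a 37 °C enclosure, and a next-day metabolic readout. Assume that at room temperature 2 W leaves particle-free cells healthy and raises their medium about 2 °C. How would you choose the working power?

Everything you know about tolerance applies to a cooler sample than the one you'll use. Cells can survive substantial local heating when they start far below harmful temperatures, so a cool test may never reveal how hot they get. Begin near the threshold and that unnoticed heating can matter.

In your enclosure, the medium might reach only 39 °C while the illuminated cells go higher. Every formulation would then get credit for the beam's damage, and a useless one could pass.

With 808 nm light on mouse tumour cells, switching from room temperature to 37 °C can bring a three- to fivefold fall in tolerated power, despite equally small bulk warming. The explanation above is probable rather than established, and your wavelength and cells could behave differently. Still, don't let a thermal dose calculation approve 2 W. Consider it unsafe until living cells show otherwise.

Titrate from a tenth of it, using particle-free wells at 0, 0.2, 0.4, 0.6, 0.8 and 1 W inside the enclosure, with the final volume and exposure. Extend upwards if nothing declines. At 24 hours, normalise blank-corrected signal to unirradiated wells kept there equally long, and count cells as well. Take a power below the first decline that gives at least 90% viability across three experiments, and record it with the beam area and starting temperature.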